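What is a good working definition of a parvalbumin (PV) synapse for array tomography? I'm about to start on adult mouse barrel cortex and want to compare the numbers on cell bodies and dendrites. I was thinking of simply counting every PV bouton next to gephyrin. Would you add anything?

I'd remove the gephyrin requirement. In that preparation it costs you a fifth to a third of your somatic synapses but only a tenth or so of the dendritic ones, deflating the soma-to-dendrite ratio. Look instead for PV boutons showing GAD, VGAT and synapsin across at least two neighboring sections, with GABA-A receptor α1 abutting on one. Since α1 may have gaps too, select contacts with both postsynaptic channels hidden and see what each misses in each compartment. Note whether gephyrin is there, and count the synapse either way.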